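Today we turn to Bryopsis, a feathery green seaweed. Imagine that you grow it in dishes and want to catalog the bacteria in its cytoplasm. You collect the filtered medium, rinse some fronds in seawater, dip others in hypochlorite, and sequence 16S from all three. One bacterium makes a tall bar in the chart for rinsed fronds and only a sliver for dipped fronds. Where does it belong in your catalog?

Most of you will say that it belongs on the surface, and it might. But in microalgae, a bacterium that really lives inside can shrink from roughly a third of the reads to less than 5% after bleach. Perhaps the chemical damages DNA within the host. Perhaps the bacterium reproduces inside but has a larger population waiting outside. More dishes will not help, because both effects would repeat in each.

We know this from only one symbiont, the mechanism is unproven, and seaweeds may respond differently. You therefore have to look.

First, compare rinsed fronds with the medium to establish association. Next, put the sequence in a tree and ask whether its relatives are obligately intracellular. Use 18S sequencing to check whether some stowaway protist could be the host. Then hybridize a specific fluorescent probe to many fronds, include an antisense control, and view the confocal stacks from the side to see which side of the wall glows.

Until then, your entry gives both percentages, the three possible explanations, and the label "closely associated, location unresolved."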